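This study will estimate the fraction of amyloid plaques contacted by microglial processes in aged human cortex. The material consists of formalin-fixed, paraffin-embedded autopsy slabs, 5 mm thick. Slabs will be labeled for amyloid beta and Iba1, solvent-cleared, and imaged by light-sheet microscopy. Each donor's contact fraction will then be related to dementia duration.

Lipofuscin can create false contacts, while the customary copper quench after staining would dim real processes. Copper will therefore precede all antibodies. Bleached, washed slabs will receive 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours in darkness, then PBS washes (one hour twice, then overnight). The effect persists through clearing.

As results vary among labs, contact scoring will await an identically imaged pilot of matched treated and untreated pieces with no-primary controls. Background must drop while background-subtracted labeling holds, both superficially and centrally.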